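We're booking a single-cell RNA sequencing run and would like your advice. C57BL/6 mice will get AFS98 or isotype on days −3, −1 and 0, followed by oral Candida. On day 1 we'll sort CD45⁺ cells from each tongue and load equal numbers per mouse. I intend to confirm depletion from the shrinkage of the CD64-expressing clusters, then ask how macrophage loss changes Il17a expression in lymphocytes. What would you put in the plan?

Expect the antibody to deplete Langerin⁺ dendritic cells, and use that loss to confirm treatment. Langerin⁻ macrophage-like cells show no clear decline under these conditions.

1. Reserve a measured fraction of each digest for bead-based flow counts. Equal loading gives you proportions, and you need cells per tongue.
2. Split live CD45⁺CD11c⁺MHCII⁺ events by Langerin and CD11b. If you sort these subsets, EpCAM can stand in for Langerin.
3. Compare Langerin⁺ cells, Langerin⁻Ly6C⁻CCR2⁻ estimated residents and Langerin⁻Ly6C⁺CCR2⁺ recruits individually with the infected isotype group. Incoming cells could be covering a resident loss.
4. Add uninfected mice, with and without AFS98, for flow, since recruits can lose their identifying markers.
5. Do not label clusters as macrophages from CD64. Langerin⁺ cells in uninfected tongue are CD64-high despite expressing the dendritic cell factor Zbtb46.
6. Call the depletion broad if residents also drop, and selective within the gate if they hold.

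Expect fewer IL-17A-producing lymphocytes too. Write that up as an effect of CSF1R blockade, and use a Langerin-specific depletion to test whether those dendritic cells account for it.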